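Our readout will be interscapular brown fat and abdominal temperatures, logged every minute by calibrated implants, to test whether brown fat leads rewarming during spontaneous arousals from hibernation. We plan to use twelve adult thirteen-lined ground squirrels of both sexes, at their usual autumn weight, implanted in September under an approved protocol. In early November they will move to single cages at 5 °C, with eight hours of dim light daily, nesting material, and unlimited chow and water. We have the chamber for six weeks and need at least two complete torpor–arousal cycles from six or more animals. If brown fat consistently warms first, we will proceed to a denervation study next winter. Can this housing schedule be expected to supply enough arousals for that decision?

Let's see what would have to happen in those six weeks. Six of the twelve animals need to start hibernating and complete two cycles each. Early bouts usually last several days, lengthening towards one or two weeks, and arousals take up about a day or less. Even allowing two weeks to settle and twelve days per cycle, we get two cycles by day 38. Shorter early bouts would give us more.

So what could keep them awake? Unlimited food catches my eye, but these squirrels are obligate seasonal hibernators. Their annual rhythm suppresses appetite and permits torpor in autumn even with chow available, and yours will be at their usual autumn weight. Eight hours of dim light shouldn't override that either. They don't need the long period of short-day conditioning that a Syrian hamster would, and November at 5 °C with a nest suits both sexes. September surgery also leaves a month or more for healing.

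Could we collect apparent cycles that aren't the ones we want? Shallow test drops might pad the count, but the abdominal trace will distinguish them from days spent near 5 °C. And could we miss the order of warming? Rewarming takes a couple of hours, with the front of the body well ahead of the abdomen, so calibrated readings every minute should resolve a lead. Brown fat warming first wouldn't prove that it drives the arousal, since blood flow also favours the chest, but causation is what your denervation study would address.

A few animals may start late or lose an implant, but you can afford to lose half the group. I expect this schedule to supply enough arousals for your decision, and I'd go ahead as planned.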